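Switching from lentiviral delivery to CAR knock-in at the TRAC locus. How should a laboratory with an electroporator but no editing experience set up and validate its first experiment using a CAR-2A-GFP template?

I would use Cas9 ribonucleoprotein with a published TRAC exon 1 guide, and establish knockout before adding template. Aim for over 80% CD3 loss by day four, which confirms that the guide and electroporation work.

Use a promoterless template with homology arms of 300 to 500 bases. It needs an in-frame 2A ahead of the CAR, a stop codon and polyadenylation signal after GFP, and no intact guide target. Purified, sequence-verified PCR product at about 1 µg/µL is the easiest starting material.

Activate T cells from two donors with CD3/CD28 beads for 48 hours, then remove the beads. Per 20 µL reaction, complex about 50 pmol Cas9 with 100 pmol modified synthetic guide for 15 minutes, add 0.5, 1 or 2 µg template, then add one million cells. On a Lonza 4D, use P3 buffer and EH-115; otherwise start with the manufacturer's activated T cell program. Minimize time in buffer, add warm medium immediately, and allow 15 minutes at 37°C before moving the cells. Culture densely with IL-7 and IL-15 at 5 to 10 ng/mL each. Include pulse-only, knockout-only and template-only controls, plus your lentiviral cells.

At days five to seven, measure GFP, surface CAR, CD3 and live cell yield. Correctly edited cells should be GFP-positive, CAR-positive and CD3-negative, and 5 to 20% is a reasonable first result. A 2A-linked marker doesn't guarantee that CAR protein accumulates, so if you cannot stain the CAR, blot reduced lysate for the cytoplasmic region of CD3 zeta and look for a CAR-sized band absent from pulse-only cells. This shows total protein, not surface display. Expect substantial early death and often dimmer expression than with lentivirus. Sequence both junctions using one primer outside each homology arm, since leftover template fools internal PCR. Then compare killing and cytokine release on antigen-positive and antigen-negative targets at matched CAR-positive numbers. Restimulate with antigen if needed, because edited cells no longer respond to anti-CD3.

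If knockout is good but survival is poor, reduce the DNA or try single-stranded template. If knock-in stays low or you need animal-scale numbers, move to an AAV6 template, which costs more but usually gives much better yields.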